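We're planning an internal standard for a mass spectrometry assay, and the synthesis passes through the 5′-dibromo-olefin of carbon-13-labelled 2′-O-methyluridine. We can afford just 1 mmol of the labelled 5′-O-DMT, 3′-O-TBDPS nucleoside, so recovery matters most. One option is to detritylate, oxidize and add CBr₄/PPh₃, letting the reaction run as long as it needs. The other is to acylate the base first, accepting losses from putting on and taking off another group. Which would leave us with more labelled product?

Recovery in this sequence is decided mainly during oxidation and olefination. When 2′-O-methyluridine enters those steps with its base unprotected, it gives an extremely low yield of olefin and a highly polar compound, probably because the uracil joins in a side reaction. Extra hours and higher temperatures don't convert that compound. Carbon-13 won't change this chemistry, so the shorter route would waste most of your label.

Take the second option, using an N3-benzoyl group, and install it while the DMT is still in place.

For your 1 mmol, use 1.5 mmol of benzoyl chloride and 1.8 mmol of diisopropylethylamine in pyridine. Allow 3–4 hours at room temperature and isolate the product. Recalculate the amounts for each later reaction from what you actually carry forward.

Next, free the 5′-hydroxyl with a one-hour treatment in 3% trichloroacetic acid in dichloromethane, including 3.1 equivalents of triethylsilane.

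Oxidize the isolated alcohol with 2.5–2.6 equivalents of IBX in acetonitrile. This takes two hours at 85 °C and must be done behind a shield. Let the mixture cool, filter it, and co-evaporate the crude aldehyde with anhydrous acetonitrile to dry it.

In another flask, give 2 equivalents of CBr₄ and 4 equivalents of PPh₃ 30 minutes together in dry dichloromethane at 0 °C. Introduce the aldehyde dropwise at that temperature, stir for two hours at room temperature, and purify.

You should get about 50–55% from the alcohol, or around 0.35 mmol of benzoylated olefin from your original millimole. Allow for removing the benzoyl later in your synthesis.

The protecting group is the likely reason for the better recovery, but the oxidant or other details could matter too, so don't substitute your own favorites. Rehearse the complete sequence on unlabelled nucleoside, then repeat it exactly with the labelled batch.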